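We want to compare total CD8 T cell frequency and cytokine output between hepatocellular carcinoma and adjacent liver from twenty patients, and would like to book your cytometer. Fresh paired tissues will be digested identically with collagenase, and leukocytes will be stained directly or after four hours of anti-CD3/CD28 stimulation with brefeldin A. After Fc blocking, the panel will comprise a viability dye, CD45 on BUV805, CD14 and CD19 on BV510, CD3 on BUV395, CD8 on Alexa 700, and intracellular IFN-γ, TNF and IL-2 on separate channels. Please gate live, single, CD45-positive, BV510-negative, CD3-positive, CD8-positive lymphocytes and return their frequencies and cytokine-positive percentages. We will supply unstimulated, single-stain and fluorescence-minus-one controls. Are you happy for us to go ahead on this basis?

The target is total CD8 T cells, so I need to know whether anything removes them unequally from tumour and liver. Could digestion do it? Collagenase generally spares CD3 and CD8, and even halving a signal a hundred times above background leaves it easy to gate. Stimulation lowers surface CD3, but frequencies can come from the directly stained cells.

Are four hours and the likely cell numbers enough? All three cytokines accumulate within that time. If a sample yields 5,000 CD8 cells, a 2 percent response gives 100 events and about 10 percent relative counting error, probably well below the variation between patients. Liver autofluorescence near BV510 is strongest in hepatocytes and macrophages, which the CD45 and lymphocyte gates largely remove.

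Does BV510 mark only unwanted cells, then? CD19 is safe enough, but human liver contains genuine resident CD8 T cells carrying CD14 acquired from neighbouring myeloid cells. They can make up several percent to a tenth or more of the CD8 pool, although results on their abundance differ from lab to lab, and they respond especially strongly to T cell receptor stimulation. The proposed gate would discard them with the monocytes.

Is that loss big enough to matter? Suppose they are 10 percent of CD8 cells, and 60 percent of them make a cytokine, against 15 percent of the rest. The true positive fraction is 19.5 percent, but I would report 15, having lost nearly a third of the responders. Their abundance need not match between tumour and adjacent liver, so this could create or conceal a difference. Twenty pairs would not average that bias away, and the controls could not separate these cells from B cell conjugates sharing the channel.

I would accept the booking with one panel change, since I am fairly sure the present gate risks biasing both readouts. Please move CD14 to its own channel, leaving CD19 on BV510, so that I can retain CD14-positive CD3-positive CD8-positive singlets in the totals and also report them separately.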